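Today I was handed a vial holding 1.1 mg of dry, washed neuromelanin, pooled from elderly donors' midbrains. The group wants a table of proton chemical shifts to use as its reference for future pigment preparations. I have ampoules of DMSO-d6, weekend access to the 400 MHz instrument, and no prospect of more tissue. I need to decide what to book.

Most people would extract once and tabulate everything the blank lacks. That would put loosely bound contaminants in our reference, since they stand out when just 5% or so of the pigment dissolves.

I will instead book four sessions for successive extracts of one pellet. Each needs 0.7 mL of fresh solvent, 48 hours of very slow stirring, no sonication, and roughly 8,000 water-suppressed scans. DOSY will flag species diffusing faster than dolichol at 5.1 ppm. Only persistent, unflagged peaks enter my table, and I expect any 7.2 ppm peak to drop out.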